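A test that needs two things to happen cannot tell you which one failed. Sequencing small RNAs reveals a plant virus only when the plant chops viral RNA into fragments. Pooled samples can look clean even when most of the plants are infected, possibly because that defence is weak in persistent infections.

Likewise, slimy colonies are taken to mark E. coli strains that make abundant capsule. But slime probably reflects polymer that is shed, so strong producers that keep theirs attached are underrated. Both signals seem to need an additional step.

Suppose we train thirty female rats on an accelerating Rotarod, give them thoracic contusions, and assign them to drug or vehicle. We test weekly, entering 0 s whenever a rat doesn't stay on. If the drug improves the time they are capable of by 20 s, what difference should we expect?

Latency also needs something besides ability, and anything lacking such an extra requirement reads as negative. As the plant must chop and the bacterium probably must shed, the rat must try. Limited evidence suggests that a third to a half may not, despite training. If 40% refuse regardless of ability, expect 12 s, with scatter that could bury it.

So record attempts separately from latency, under rules fixed beforehand. These lesions spare the forelimbs, so have a blinded operator look for forepaw grasp and effort. Trying but failing scores zero. No attempt after two rested retries means refusal, with latency blank. Report refusals by group, and reanalyse with them as zeros, since they may reflect impairment.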